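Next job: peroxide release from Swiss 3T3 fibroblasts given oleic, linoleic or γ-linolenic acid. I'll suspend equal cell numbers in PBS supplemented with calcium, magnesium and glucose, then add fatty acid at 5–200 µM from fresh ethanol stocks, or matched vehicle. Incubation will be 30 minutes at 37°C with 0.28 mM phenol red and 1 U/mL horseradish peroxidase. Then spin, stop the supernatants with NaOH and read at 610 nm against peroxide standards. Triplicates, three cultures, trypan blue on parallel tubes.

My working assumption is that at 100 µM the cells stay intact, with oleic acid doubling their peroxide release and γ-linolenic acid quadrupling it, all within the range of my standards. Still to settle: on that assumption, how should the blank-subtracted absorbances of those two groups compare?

If your ratio came out wrong despite good standards, vehicle controls and viability, I'd look first at what only the treated tubes contain. γ-Linolenic acid oxidises more readily than oleic acid, and its hydroperoxides could oxidise phenol red without cells. However, even 1% oxidation supplies only 1 µM, fresh stocks should contain less, and horseradish peroxidase prefers hydrogen peroxide. That would matter only for signals near your detection limit, and a cell-free tube with each fatty acid would reveal it.

I'd also consider the NaOH step, which can precipitate calcium and magnesium salts after your spin. Any haze should be largely shared by samples and blanks in the same buffer, so it would have to differ appreciably between tubes to distort the ratio. If you see cloudiness, spin again before reading.

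Neither is likely to overturn your expectation. Within the linear range, γ-linolenic acid should give about twice the reagent-blank-subtracted absorbance of oleic acid. If vehicle-treated cells give A, oleic acid gives 2A and γ-linolenic acid gives 4A. Use the cell-free blank for this comparison, since subtracting the vehicle-treated cells would compare the increases and give three to one.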